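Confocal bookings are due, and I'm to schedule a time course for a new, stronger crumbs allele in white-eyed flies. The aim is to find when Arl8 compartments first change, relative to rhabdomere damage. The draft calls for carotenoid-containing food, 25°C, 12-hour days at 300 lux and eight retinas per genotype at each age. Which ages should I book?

I'm being asked to date an onset, but the onset may depend on how heavily the system is used. Where trouble builds up through activity, a quiet regime can postpone it or keep it from appearing at all.

For the mild allele, the early Arl8 change needs light, probably acting through rhodopsin turnover. If this allele is similar, 300 lux could give me weeks of uninformative images, and I might report that no lysosomal change precedes damage. I couldn't even count on normal Arl8 rows in the controls.

Lighting has to be settled before dates. The mild allele shows its phenotype after five 12-hour days at 2,100–2,500 lux with dark nights, and stays intact for ten. Mine may not last that long, since strong mutants in other genes can show damage by day four at 1,800 lux.

I'll book only a pilot for now, using 300, 1,200 and 2,300 lux with dark nights, sampled on days two, four and seven, six hours after lights-on. Every sample gets phalloidin, and since stronger crumbs alleles can malform rhabdomeres during development, I'll count them as intact if they are no worse than in newly eclosed mutants. I'll pick a brightness that gives control rows and an interval of intact mutant rhabdomeres, then book closely spaced ages from the start of that interval to the first damage.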